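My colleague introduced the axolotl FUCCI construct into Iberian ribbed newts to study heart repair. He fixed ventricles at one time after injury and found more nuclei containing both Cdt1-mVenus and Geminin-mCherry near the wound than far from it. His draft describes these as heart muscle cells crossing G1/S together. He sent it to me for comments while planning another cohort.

I told him that those nuclei could also be about to divide. In axolotl cells, this reporter is double-positive at G1/S and again at G2/M, because the Cdt1 probe comes back before division. If newts behave likewise, every double-positive G2/M cell has inflated his estimate. Results elsewhere are mixed and his species is different, so he should first establish the color order by watching live newt cells complete a cycle. Meanwhile, the draft should say "G1/S or G2/M."

If he sees both windows, I recommend the following for the new cohort.

1. Give a long EdU pulse that ends at fixation. This matters most, because a short one misses both the cells yet to replicate and those already finished. It should exceed G2 plus M but end before labeled daughters reach G1/S. The roughly 9 hours that G2 plus M takes in axolotl spinal cord is only a starting guess for heart.
2. Pick out mitoses by chromatin condensation. Classify the other nuclei as G0/G1 for mVenus alone, S/G2 for mCherry alone, or transitional for both. Colorless nuclei stay unassigned, and finding many warrants a search for silencing or signal loss.
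3. Validate the timing. Expect EdU in mitoses and most mCherry-only nuclei, and in almost no mVenus-only nuclei. Extend the pulse if mitoses lack it, and cut it back if many mVenus-only nuclei have it.
4. Assign transitional nuclei without EdU to G1/S and those with EdU to G2/M. Multiply the double-positive fraction by the EdU-negative share to obtain the G1/S fraction. He must measure that share in the heart itself.

Finally, a single harvest cannot show that cells advance together or how fast they proliferate. He needs several time points. Synchrony would be supported by a passing double-positive peak that coincides with falling G0/G1 and precedes rises in S/G2 and mitosis.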